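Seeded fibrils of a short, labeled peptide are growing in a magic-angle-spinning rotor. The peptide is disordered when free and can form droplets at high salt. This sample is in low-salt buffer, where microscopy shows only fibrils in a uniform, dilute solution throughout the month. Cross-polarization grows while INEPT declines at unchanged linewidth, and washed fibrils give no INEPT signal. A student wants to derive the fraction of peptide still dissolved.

Adding a late INEPT rise to this model would introduce a needless parameter and could distort the depletion rate. The signal equation shows why.

For N mobile molecules, relaxation during the total proton and carbon transfer delays, tH and tC, leaves an area of approximately

A = k × N × exp(−tH/T2H − tC/T2C),

where k is instrumental and T2H and T2C are transverse relaxation times.

Inside aging droplets, the remaining liquid protein may tumble faster, lengthening T2 enough to raise A while solid accumulates. Reports of that effect are mixed, so it needs checking by relaxation measurements in any droplet sample.

This rotor contains no droplets. Its INEPT signal comes from free peptide in dilute buffer, whose tumbling stays essentially constant, as the linewidths support. The exponential therefore cancels between time points:

N(t)/N(0) = A(t)/A(0).

The student should divide each area by the first, read that ratio as the fraction of initially dissolved peptide remaining, and fit the decline in the ordinary way, allowing roughly 10% intensity uncertainty between sessions.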